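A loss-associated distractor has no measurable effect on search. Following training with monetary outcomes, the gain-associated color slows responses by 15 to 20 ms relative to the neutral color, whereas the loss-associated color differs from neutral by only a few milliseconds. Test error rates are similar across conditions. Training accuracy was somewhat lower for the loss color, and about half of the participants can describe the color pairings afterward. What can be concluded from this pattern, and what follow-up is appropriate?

The gain color captures attention, assuming that the 15 to 20 ms cost is reliable, but the loss result is inconclusive. Weak or absent effects of monetary loss are common. Similar test error rates argue against a speed-accuracy tradeoff.

The likeliest explanation is that training favored the gain color. Check the loss payoffs: if correct responses cost more than misses, attending was punished and may produce no capture, whereas avoiding a penalty rewards attending. The lower training accuracy fits weaker learning or avoidance, and if only errors were penalized, participants may have experienced few losses. Alternatively, early capture followed by rapid suppression could average to nothing.

First, test gain against loss directly, and report the confidence interval for loss minus neutral. An interval that excludes about 10 ms would rule out an effect approaching that of gains. Count the outcomes actually delivered and check awareness separately for each color, treating any split by awareness as exploratory. Spotting the loss color and deliberately withholding responses predicts capture, especially in aware participants.

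For the follow-up, have correct responses to loss targets lose 10 cents 80% of the time and win it otherwise, reversing this for gain. Score all errors and timeouts as zero. People largely keep responding, and always presenting the color with the fewest correct responses equates learning opportunities. To test merely predicting loss, have colored distractors signal equally large and frequent gains and losses regardless of performance. Either way, verify learning with choices between colors. Preregister an equivalence test. Bounds of 10 ms need about 55 participants for 80% power if the standard deviation of the difference is 25 ms. Record first saccades if possible, to separate capture from avoidance. Equivalence despite demonstrated learning would support a real asymmetry.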